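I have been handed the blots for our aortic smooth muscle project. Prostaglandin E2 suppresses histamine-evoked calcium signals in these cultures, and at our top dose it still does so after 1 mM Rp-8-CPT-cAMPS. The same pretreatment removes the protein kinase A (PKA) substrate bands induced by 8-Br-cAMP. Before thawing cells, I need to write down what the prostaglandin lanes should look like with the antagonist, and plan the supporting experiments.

My first impulse is to write "unchanged," but that would lend the blot a reserve I have only seen in the calcium assay. One small, saturated PKA pool could sustain calcium suppression while phosphorylation falls elsewhere. The blot adds up all those pools. My prediction is therefore a partial loss, with bands clearly weaker than with prostaglandin alone but still above basal.

To establish each readout's reserve, I need matched prostaglandin curves for cAMP, phosphorylation and calcium suppression. Even if function is a hundred times more sensitive than cAMP accumulation, that will not tell me where the blot lies.

Next I will choose analog and prostaglandin doses that give similar phosphorylation and add the antagonist to each. Inhibition is 1 − (increase over basal with inhibitor)/(increase over basal without inhibitor).

I also want ATP-competitive H89, since an inhibitor acting at another site may reverse which stimulus looks more vulnerable. It hits other kinases, so I will confirm with the inhibitor peptide PKI and an inactive control. A blot must verify delivery, and I will use viral expression if the permeant peptide fails.

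The calcium work needs full curves, because our top dose could hide a shift of a few fold. I will report the maximum and ΔpIC50, control minus inhibited, with 10^ΔpIC50 as the fold shift. H89 and PKI may lower the maximum instead.

Last, I will inhibit adenylyl cyclase at submaximal prostaglandin doses. If cAMP is well mixed and roughly proportional to dose, leaving a fraction f of synthesis should shift the curve by 1/f. No shift would suggest local saturation. To check for resistant cyclase, I will confirm that cAMP and phosphorylation fall and ask whether a receptor making less cAMP is more vulnerable.

The evidence behind these expectations is thin, and local cAMP is only inferred, so my own curves must settle the sizes.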